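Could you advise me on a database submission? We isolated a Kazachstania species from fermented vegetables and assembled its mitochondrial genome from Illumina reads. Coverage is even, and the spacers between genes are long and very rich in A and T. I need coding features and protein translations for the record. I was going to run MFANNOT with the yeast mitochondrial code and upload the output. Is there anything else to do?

Those AT-rich spacers matter, because they will be full of AUA triplets. Given table 3, MFANNOT treats AUA as a possible start, though it is not an established initiator in these genes. You could deposit proteins with spurious N-terminal additions and never see an internal stop to warn you.

Take your feature coordinates from a run with `-g 4`, which uses the same stop codons. Next, establish your isolate's code with Codetta or from conserved alignment positions. Threonine at CUN points to table 3, and leucine points to table 4. If CUN is threonine but AUA appears to remain isoleucine, consider a custom table, bearing in mind that inference is weak for rare codons. Join the exons, translate them with the code you chose, and correct the table given in the record.

Before uploading, check for AUG starts and compare the N-termini, lengths and exon junctions with curated homologs. Some Kazachstania have real +1 frameshifts, so a gene that looks broken may need manual annotation.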